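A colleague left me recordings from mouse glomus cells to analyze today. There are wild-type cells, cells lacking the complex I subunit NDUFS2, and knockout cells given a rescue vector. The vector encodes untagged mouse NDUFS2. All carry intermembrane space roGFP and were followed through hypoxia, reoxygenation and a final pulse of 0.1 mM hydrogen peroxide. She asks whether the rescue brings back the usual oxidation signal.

I will analyze the intermembrane recordings as they stand, because they answer her question. I would want a matrix probe if the rescue used a foreign bypass such as yeast NDI1. That enzyme faces the matrix and can turn its hypoxic fall in oxidants into a rise while the intermembrane signal looks ordinary. Her vector, though, returns the missing mouse subunit. It rebuilds the native complex in its native orientation, so there is no new enzyme to supply a different source.

For each cell, I will subtract background and compute R = F400/F484. The response is R at the end of hypoxia minus R at baseline. I will check that the ratio recovers with oxygen and that peroxide raises it, then summarize by genotype, accounting for cells that came from the same mouse.

I expect oxidation in wild type and little change in the knockout. If the rescued cells show a reversible rise comparable to wild type, I will tell her that the usual signal is back.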